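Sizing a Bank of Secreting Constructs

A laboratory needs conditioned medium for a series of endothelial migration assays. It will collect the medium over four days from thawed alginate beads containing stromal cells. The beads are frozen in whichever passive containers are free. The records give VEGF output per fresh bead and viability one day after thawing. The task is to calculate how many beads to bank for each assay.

Multiplying fresh output by viability assumes that every surviving cell works normally. Cells injured during freezing may stain as alive, yet secrete far less, stop dividing and die later. Output must therefore be measured after a reproducible freeze, and containers rated at 1 °C/min can differ about threefold in cooling time.

First, log each container with a probe in a vial of freezing medium, using the intended load and any prechilling. Take readings every one to five minutes over about four runs. The fall from −10 to −40 °C should last about 30 minutes. Replace or insulate fast containers and retest, then fix the load, starting temperature and freezer position.

Next, thaw pilot beads and compare them with unfrozen beads of the same batch at 24 and 96 hours. Confirm steady viability, rising total cell number and accumulating VEGF. Then calculate:

Beads per assay = VEGF required ÷ VEGF collected per thawed bead over four days.

No general correction factor is established. Even well-frozen beads may secrete less than fresh ones, so use the pilot value.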